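Anyone making fluorescent clones in a fly's eye would take a glowing axon to belong to a clone, since the repressor Gal80 should darken everything else. My reading says that with the driver GMR-Gal4, the larval optic nerve shines regardless, for reasons unknown. More generally, installing an off switch does not establish a blank background.

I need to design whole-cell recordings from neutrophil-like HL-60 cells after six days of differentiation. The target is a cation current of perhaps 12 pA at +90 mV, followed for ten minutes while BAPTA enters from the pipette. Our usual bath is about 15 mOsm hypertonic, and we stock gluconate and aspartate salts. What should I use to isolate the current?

I could easily identify my signal by elimination, assuming that everything else was shut down. Then anything that escaped would be added to it. Hypertonicity and chloride replacement would be my Gal80, and persistent anion current my misidentified nerve, making the cation current look too large. The resemblance is in the inference, with no shared mechanism implied.

Primary neutrophils develop their volume-sensitive anion current simply from dialysis, even in such a bath, and it persists in gluconate. I cannot assume that aspartate does better. HL-60 cells may differ, so I will watch pilot cells for growing outward current, then exchange gluconate for chloride with free divalents fixed and junction potentials corrected. An increase would reveal anion conductance.

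Delivering BAPTA rules out perforated patch. If the pilot is positive, I will use gluconate solutions, pipette ionic strength near 150 mM, and 100 µM bath NPPB throughout, accepting the recipe once the chloride response disappears and the cation current survives.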